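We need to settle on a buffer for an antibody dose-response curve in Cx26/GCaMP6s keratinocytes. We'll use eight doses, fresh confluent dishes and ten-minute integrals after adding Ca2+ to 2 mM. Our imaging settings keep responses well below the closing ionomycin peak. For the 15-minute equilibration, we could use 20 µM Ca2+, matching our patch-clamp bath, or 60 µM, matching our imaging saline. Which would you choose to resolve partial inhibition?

Indicator saturation would be the usual concern with such a curve, but your headroom below ionomycin takes care of that. I'd look instead at carrying a condition from a direct measurement over to an indirect one. An electrode records what passes through the channels, whereas a cellular reporter also records whatever the cell adds. A condition that suits the channels can suppress that addition and leave you with less to measure.

After add-back, your keratinocytes give a short spike, probably influx before the channels close, and then a broad wave peaking at 2–3 minutes. The wave may be release from internal stores, and it accounts for most of the integral. A 20 µM start can remove it, perhaps by depleting those stores. Your uninhibited response would shrink, crowding the eight doses into a narrow range and obscuring partial block.

Take 60 µM, because keeping the wave matters more to sensitivity than opening the greatest number of channels. Equilibrate for 15 minutes at room temperature, record a 20-second baseline, and then add Ca2+. The evidence for the cutoff is thin, so first check that your antibody-free dishes show both phases and stand well above dishes given 100 µM flufenamic acid. If the wave is missing, verify the starting and final Ca2+ concentrations before spending any antibody.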